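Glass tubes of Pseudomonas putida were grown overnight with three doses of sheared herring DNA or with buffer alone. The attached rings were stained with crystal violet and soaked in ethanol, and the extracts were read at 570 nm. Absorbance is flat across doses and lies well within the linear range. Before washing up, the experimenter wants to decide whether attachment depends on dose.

Dye is conserved, so bound dye = extracted dye + retained dye. A flat extracted term implies a flat total only if the retained term is also flat. Yet DNA can alter the ring so that more dye stays behind. That term never enters the cuvette, and no improvement in precision can supply it.

To obtain it, drain every tube, controls included, and add 10% (v/v) acetic acid at the volume used for ethanol. After an hour, read at 570 nm against the acid. If any color survives, repeat across all doses until readings near the blank.

Absorbance equals slope times concentration, and concentration is mass over volume. Each fraction's mass is therefore blank-corrected absorbance × dilution factor × volume / slope. Take slopes from standards in the matching solvent and blanks from uninoculated tubes at each dose.

Plot both fractions and their sum against dose. Accept unchanged staining only if confidence intervals for differences in the sums exclude effects that matter. A rising sum shows more bound dye, which could reflect cells, matrix, or both.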